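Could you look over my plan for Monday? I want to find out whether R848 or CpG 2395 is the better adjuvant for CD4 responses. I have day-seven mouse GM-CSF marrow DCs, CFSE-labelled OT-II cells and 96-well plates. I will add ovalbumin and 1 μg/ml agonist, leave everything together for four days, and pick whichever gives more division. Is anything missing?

Yes. Both agonists induce nitric oxide and PGE2, which can drive division below ovalbumin alone. Blocking NO synthase by itself will hardly help, so cross it with cyclooxygenase blockade.

Plate about 1×10^4 DCs and 5×10^4 T cells, with vehicle or agonist, with or without 25 μg/ml ovalbumin. On Monday, split each condition into solvent, 40 μM L-NMMA, 10 μM indomethacin, and both inhibitors. Add inhibitor-free wells with 0.1 μM cognate peptide in case both protein responses vanish.

On Friday, collect CFSE profiles, live counts and CD4 death, plus supernatant nitrite, PGE2 and IFN-γ. Adjust inhibitor doses if mediators persist and rescue is weak. Divide each response by its own arm's ovalbumin-only value.

The combined arm shows stimulation, but please don't pick your winner from it alone. The agonist with less suppression, nitrite and PGE2 in the solvent arm may do better in animals. Support for that predictor is limited, so check with two-week cultures at low T cell numbers, then in immunised mice around day eleven.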